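Finding a hydroxy metabolite in purified beetle excreta, a hasty reader would credit an enzyme with removing nitrogen from its precursor. But the amino form of this plant-derived compound turns into the hydroxy form unaided during purification. More generally, a composition established early in a procedure need not last through the later steps.

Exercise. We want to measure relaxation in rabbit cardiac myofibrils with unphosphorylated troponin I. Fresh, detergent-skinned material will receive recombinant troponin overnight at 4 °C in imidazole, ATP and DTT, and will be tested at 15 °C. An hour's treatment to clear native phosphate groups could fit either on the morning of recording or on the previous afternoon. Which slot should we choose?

Solution. The schedules differ in how long the desired state must survive in a potentially reactive mixture. Unphosphorylated troponin I corresponds to the amino metabolite, and exchange to the purification, although here the conversion is probably enzymatic. In rat trabeculae, cold overnight exchange with ATP can leave roughly 0.9 mol phosphate per mol, probably because kinases remain after skinning. Rabbit myofibrils may retain them too. If so, the afternoon's work would be partly undone, and we would assign the kinetics of a mixture to unphosphorylated protein.

Choose the morning, so that dephosphorylation comes last. Remove ATP with rigor washes, and change to EGTA-free buffer with 1 mM MnCl₂. Use lambda phosphatase at 3,000 units/mL for an hour at room temperature, wash in relaxing solution and record without delay. Check portions taken before and after treatment by Phos-tag blot, where the treated portion should fall below 0.1 mol/mol.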